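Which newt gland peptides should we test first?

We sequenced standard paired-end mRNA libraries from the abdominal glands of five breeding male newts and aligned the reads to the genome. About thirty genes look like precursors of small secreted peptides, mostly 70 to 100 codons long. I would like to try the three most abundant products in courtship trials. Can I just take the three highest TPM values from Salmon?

Rank them by coding-sequence coverage first. Some short peptide genes collect most of their reads in a long 3′ untranslated region, so transcript TPM can promote something your newts hardly secrete.

Verify each precursor's start and stop codons, count the aligned bases between them (overlapping mates once), and divide by that length. Scale these depths to total one million across all coding genes per animal, then average. Open your favourites in a genome browser and confirm that reads cover the mature peptide. This correction hasn't been benchmarked, so check the secretion by mass spectrometry if possible.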